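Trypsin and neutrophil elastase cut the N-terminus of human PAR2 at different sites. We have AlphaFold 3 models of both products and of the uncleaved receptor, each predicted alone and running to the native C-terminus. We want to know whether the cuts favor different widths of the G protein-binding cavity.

Consider how each width arises. AlphaFold 3 positions all submitted residues together. Many receptors in its training data hold a partner in their intracellular cavity. Here that cavity is vacant, so the disordered C-terminal tail can fill it, and the helices may spread accordingly. Width therefore reflects both cleavage and tail placement. Hiding low-confidence residues moves no helix, so separating these influences requires predicting again without the tail.

First count the models with inserted tails. Then end all three inputs at the same residue just after helix 8, keeping each mature N-terminus. Confirm that helix 8 folds and that a nearby cut behaves similarly. Run 20 seeds of five models per form, and plot the Cα distances 3.50–6.36 against 5.58–8.47, in generic numbering, alongside experimental active and inactive structures.

Full-length width minus truncated width estimates the tail's effect, whose usual size is unknown. Differences among the truncated forms suggest effects of cleavage. Test those with recruitment assays, since model frequencies are not equilibrium populations.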